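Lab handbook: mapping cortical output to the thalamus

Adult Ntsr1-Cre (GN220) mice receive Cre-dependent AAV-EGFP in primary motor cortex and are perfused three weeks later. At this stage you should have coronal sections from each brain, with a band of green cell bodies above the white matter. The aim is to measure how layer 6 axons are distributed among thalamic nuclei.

Most people would treat these cells as layer 6 corticothalamic neurons and go straight to the thalamus. Do that here. The assumption becomes unsafe in medial prefrontal cortex, where labs disagree on whether Ntsr1-Cre labels mainly layer 6 or accumbens-projecting layer 5a cells. Our injections are in primary motor cortex, where the conventional pattern holds.

1. Check the injection site against the atlas, as for any tracing. This confirms the area and depth of labeling in your own animals.
2. Immunostain EGFP, because native fluorescence misses thin axons and some cell bodies.
3. Count the labeled cells, since a small injection can make a real projection hard to detect.
4. Outline the thalamic nuclei and collect stacks with identical settings, so that axons are equally detectable in each.
5. Divide traced axon length by imaged volume. The resulting density corrects for differences in stack size.
6. Report ratios between nuclei within each mouse, because the number of infected cells varies between injections.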